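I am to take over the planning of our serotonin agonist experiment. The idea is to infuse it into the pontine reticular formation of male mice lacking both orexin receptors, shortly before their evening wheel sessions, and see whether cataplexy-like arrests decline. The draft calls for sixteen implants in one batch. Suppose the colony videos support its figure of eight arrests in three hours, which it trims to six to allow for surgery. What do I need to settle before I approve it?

The number I distrust is six. In exactly this kind of mouse, a pontine cannula plus vehicle can take away nearly all the arrests, despite wheels and a week to recover. The loss can be around 95%. That is a loose figure from few events, and our handling may give a smaller one, but it would turn eight arrests into fewer than one every two sessions. I could hardly show a reduction from there.

Nor can I fall back on the preoperative videos as the control. Even an agonist that tripled such a low vehicle rate would look protective beside them.

So I need our own vehicle rate before I fix the cohort size. I'll pick six mice with reliable arrests and record each twice before surgery, twice after recovery with no infusion, and twice after vehicle. I'll count wheel turns too, in case reduced activity plays a part.

If the arrests hold until I infuse, I'll try habituation, remote delivery or a longer gap before recording. If they go with the implant alone, I'll try more recovery time, smaller hardware or a new trajectory. I can't count on any of these. The cause might be stress or might be disturbance of the atonia circuits, and no fix is established, so every change means another round of vehicle recordings.

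For the main experiment, I'll calculate numbers from the final vehicle counts and their variability. After a week of recovery, every mouse will get agonist and vehicle in random order, four or five days apart. I'll deliver 50 nl over 6 minutes, 30 minutes before a three-hour recording, and start recording 30 minutes before lights-off, unless the pilot supports a change. That schedule can reveal a large increase and its blockade, but it doesn't protect the baseline.

I'll approve six implants. Frequent, stable arrests after vehicle will justify the full cohort. If they stay near zero, I'll keep pontine infusion for questions about increases and test this agonist intraperitoneally against saline.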